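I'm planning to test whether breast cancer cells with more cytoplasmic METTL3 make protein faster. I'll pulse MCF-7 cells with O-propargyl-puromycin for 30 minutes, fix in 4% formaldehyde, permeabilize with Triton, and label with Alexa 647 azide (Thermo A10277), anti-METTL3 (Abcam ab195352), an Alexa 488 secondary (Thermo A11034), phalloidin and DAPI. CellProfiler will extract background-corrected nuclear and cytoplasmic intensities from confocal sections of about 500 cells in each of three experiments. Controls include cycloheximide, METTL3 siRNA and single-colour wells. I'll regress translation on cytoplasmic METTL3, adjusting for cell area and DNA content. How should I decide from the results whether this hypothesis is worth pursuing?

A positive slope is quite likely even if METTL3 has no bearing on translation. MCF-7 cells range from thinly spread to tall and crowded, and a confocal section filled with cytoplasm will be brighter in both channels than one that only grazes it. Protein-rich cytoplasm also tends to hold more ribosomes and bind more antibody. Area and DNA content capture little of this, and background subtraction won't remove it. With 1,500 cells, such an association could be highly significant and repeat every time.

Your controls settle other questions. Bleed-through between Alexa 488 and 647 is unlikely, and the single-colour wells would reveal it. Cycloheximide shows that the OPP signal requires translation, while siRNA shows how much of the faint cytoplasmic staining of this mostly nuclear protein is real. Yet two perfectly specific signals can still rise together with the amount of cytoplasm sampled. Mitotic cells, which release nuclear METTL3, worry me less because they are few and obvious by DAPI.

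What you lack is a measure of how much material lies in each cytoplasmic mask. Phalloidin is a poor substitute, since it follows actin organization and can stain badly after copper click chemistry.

A total-protein stain in its place would supply that covariate. You also lack a positive control for your predictor. Would faint cytoplasm mean little METTL3, or METTL3 that the antibody cannot see? Your siRNA cannot distinguish these. Nothing in the design could tell you this, but it has been found experimentally that ab195352 can give almost no cytoplasmic staining even when the protein is present. A hidden epitope is one unproven explanation, and the observation has not been widely tested.

Use Proteintech 15073-1-AP, which tends to stain both compartments, and verify it before collecting the main data. Treat cells for 24 hours with 5 mM aspirin and 3 mM nicotinamide, and see whether imaging and blots of clean fractions both show a cytoplasmic gain. Once they agree, fit each experiment separately. A consistent, appreciable positive slope after protein adjustment would justify a causal test, and a tight estimate near zero would argue against continuing. Until detection is established, no flat slope should make you drop the idea.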